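It is easy to read all the RNA on a nitrocellulose blot as crosslinked to protein, since free RNA supposedly passes through. Yet some membranes retain RNA that was never crosslinked, for reasons still unknown. Whenever a support is imaged with its sample, anything it keeps joins the signal.

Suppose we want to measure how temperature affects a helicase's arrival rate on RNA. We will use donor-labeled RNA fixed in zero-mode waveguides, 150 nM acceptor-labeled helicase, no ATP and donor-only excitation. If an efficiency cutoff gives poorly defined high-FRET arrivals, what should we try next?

The well, like the membrane, is in the picture and can retain labeled material, although the chemistry may differ. Helicase on its surface could add false arrivals or merge real ones, distorting the rate.

Stuck protein lifts acceptor intensity (A) even under donor-only excitation, but leaves donor intensity (D) unchanged. A blot needs a separate control lane to expose its background, whereas here each frame can be tested for a donor drop.

1. Correct background and bleed-through, then remove donor blinks and bleaching.
2. Find D0, the median of each molecule's unbound donor plateau.
3. Compute A × (D − D0)², and threshold each trace individually, between baseline and clear events.
4. Check that a nonbinding RNA with 150 nM labeled helicase gives essentially no arrivals.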